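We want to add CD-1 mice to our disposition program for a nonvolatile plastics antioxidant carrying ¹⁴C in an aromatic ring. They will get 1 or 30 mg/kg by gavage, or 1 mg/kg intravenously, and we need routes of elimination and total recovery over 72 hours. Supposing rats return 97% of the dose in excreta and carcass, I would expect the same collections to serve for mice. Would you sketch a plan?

Add expired air to those collections, however good the rat balance is. Mice can exhale several percent of a dose as ¹⁴CO₂ when rats exhale next to nothing. That is established for a different nonvolatile, ring-labelled compound in another strain, so treat the amount for yours as unknown until measured. Without traps, you would understate recovery by that amount and leave an elimination route out of your report.

1. Put each mouse in a separate glass metabolism chamber immediately after dosing.
2. Route the outgoing air through two isopropanol traps for volatile organics, followed by two 1 N NaOH traps for CO₂. Keep all four on wet ice.
3. Take trap fluids and urine at 4, 8, 12, 24, 48 and 72 hours, with a cage rinse each time. Take feces daily.
4. Count three aliquots per trap by liquid scintillation.
5. Collect tissues, gut contents and carcass at termination, and add every fraction, including the traps, for total recovery.

Write the traps into all three mouse groups for the full 72 hours.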